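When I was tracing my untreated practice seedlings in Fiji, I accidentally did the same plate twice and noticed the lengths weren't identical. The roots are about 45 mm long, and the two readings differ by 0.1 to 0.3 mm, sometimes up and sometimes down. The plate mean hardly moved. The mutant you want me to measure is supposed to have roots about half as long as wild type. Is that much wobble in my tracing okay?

Yes, that's absolutely fine. A difference of 0.1 to 0.3 mm on a 45 mm root is under 1%, which is normal for hand tracing. It goes in both directions, so it largely cancels out, as your plate mean shows.

The mutant should be about 22 mm shorter, roughly seventy times your biggest wobble. Keep tracing the same way and go ahead with the real plates.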